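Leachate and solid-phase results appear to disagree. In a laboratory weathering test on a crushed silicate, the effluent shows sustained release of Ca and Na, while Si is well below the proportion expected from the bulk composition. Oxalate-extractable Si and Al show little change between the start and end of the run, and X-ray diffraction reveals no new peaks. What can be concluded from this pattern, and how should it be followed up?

The pattern shows nonstoichiometric release relative to the bulk rock, but it doesn't establish that a secondary phase formed, and the results need not conflict. The likeliest explanation is preferential dissolution of Ca- and Na-bearing phases while quartz or other resistant minerals hold much of the Si. Trace calcite can add Ca, although it cannot explain Na.

Next comes exchange of cations for protons, leaving a Si-rich surface layer, particularly in acid. Amorphous silica may also have precipitated. Oxalate dissolves either poorly, and XRD would miss both. Nor do flat oxalate yields exclude allophane. Crushed rock can lose extractability during leaching, probably as fines and damaged surfaces dissolve, and that loss can hide a gain in precipitates.

Start by recalculating the expected ratios from the reactive minerals alone. Then convert any remaining cumulative Si deficit to a weight percentage of the solid, to see whether your methods could have detected it. Compare it with the whole final oxalate Si pool, which is an upper bound on Si in allophane. Check saturation indices too, since effluent well below about 50 mg/L Si at room temperature argues against silica precipitation. If samples were frozen or measured colorimetrically, repeat Si by ICP-OES on fresh effluent.

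If a deficit remains, extract fresh and reacted solids in 1% sodium carbonate at 85 °C, sampling over five hours and extrapolating to time zero to estimate amorphous silica. Measure carbonate on both as well. In the next run, vary the flow, because ratios approaching stoichiometry at faster flow favour precipitation. Should that be ambiguous, examine grain rims in cross-section by TEM. Without such evidence, report secondary formation as unresolved.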